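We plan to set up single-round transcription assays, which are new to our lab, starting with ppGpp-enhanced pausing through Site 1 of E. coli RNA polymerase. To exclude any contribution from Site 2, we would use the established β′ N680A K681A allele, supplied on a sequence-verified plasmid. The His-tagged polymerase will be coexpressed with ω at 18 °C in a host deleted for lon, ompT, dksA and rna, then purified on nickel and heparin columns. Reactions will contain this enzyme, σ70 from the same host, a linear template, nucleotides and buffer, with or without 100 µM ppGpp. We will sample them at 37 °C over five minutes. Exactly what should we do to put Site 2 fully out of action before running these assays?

What does Site 2 need in order to exist? It is a composite pocket, formed where DksA meets the β′ rim helices at the secondary channel. N680 and K681 belong to the polymerase half, and DksA supplies the other. Site 1 lies far away, between β′ and ω, and works without DksA.

Could the two substitutions leave some Site 2 activity? That would be worth asking in cells or in reactions containing DksA, where the allele has to disable the site by itself. These reactions have no added DksA, so I only need to ask whether any could arrive unnoticed.

Could it copurify? From an ordinary host I would consider that, but both the polymerase and σ70 come from a dksA deletion strain. The template, nucleotides and buffer offer no plausible source.

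What about wild-type β′ from the host chromosome? Depending on which subunit carries the tag, some could enter the preparation. But wild-type polymerase without DksA also lacks a functional Site 2, so even a mixed population would not restore it.

Could another secondary-channel protein stand in? Traces of GreA or GreB might affect pausing, but they do not supply DksA's ppGpp contacts. TraR, if the host carried an F plasmid, imitates the effect of DksA and ppGpp together without rebuilding the binding pocket.

Might 100 µM ppGpp, or warming an enzyme made at 18 °C to 37 °C, revive the remaining half of the site? I see no credible route, since neither replaces a missing protein, and the polymerase contacts are mutated as well.

Have I lost Site 1 along the way? Its usual weakness in overexpressed polymerase is a shortage of ω, which your coexpression addresses.

So what should you do to put Site 2 out of action? Nothing further. I am highly confident that it is already nonfunctional in this system, and I would run the assays as planned.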